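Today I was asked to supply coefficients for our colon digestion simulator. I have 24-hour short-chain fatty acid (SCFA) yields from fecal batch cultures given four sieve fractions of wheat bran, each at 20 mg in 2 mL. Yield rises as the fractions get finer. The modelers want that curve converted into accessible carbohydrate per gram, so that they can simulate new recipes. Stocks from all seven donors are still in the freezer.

If I convert directly, every extra millimole becomes extra food in the simulator. Yet even indigestible particles can lift SCFA a little, especially small ones, and a day in 5% glucose need not erase that. My coefficients could exaggerate accessibility. Reports conflict, so I need a measurement from our own communities.

I will regrow the stocks overnight and inoculate at 1% into tubes of washed glass beads, covering our four sizes and several loads between 0 and 500 mg. Above all, these tubes must be fed, or a flat response will tell me little. One series gets 5% glucose and another gets enough to approximate the bran yield, zero-bead tubes included.

After 24 anaerobic hours at 37°C, I will fit SCFA ~ bead size + bead mass + (1 | donor). I cannot deduct a 500 mg bead response from 20 mg of bran, so I will compare at similar area, using 6 × mass / (density × diameter). That matching is unvalidated, and bran differs from glass, so the modelers will get both unadjusted and roughly adjusted coefficients.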